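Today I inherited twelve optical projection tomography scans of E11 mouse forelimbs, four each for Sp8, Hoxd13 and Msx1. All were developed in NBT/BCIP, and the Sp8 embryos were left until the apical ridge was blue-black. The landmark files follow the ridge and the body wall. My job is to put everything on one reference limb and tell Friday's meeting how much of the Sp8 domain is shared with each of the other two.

That blue-black ridge worries me, because it has probably blotted out its own autofluorescence. Would points placed below it simply lift Sp8 clear of the mesenchyme? No, the error to anticipate is inward spread, which would manufacture overlap with Hoxd13. Msx1 is harder, since a gene expressed in both layers can overlap for real. Taking medians won't help when all four Sp8 limbs have the same defect.

Before Friday, I'll inspect the anatomy channel, fit and check the thin-plate splines, and carry the signals across. I'll show broad domains only, with overlap next to the ridge flagged as probably spurious and the unwarped slices alongside.

Then I'll request new Sp8 embryos, processed without glutaraldehyde and detected by peroxidase-linked antibody and fluorescent tyramide, so that I can see the ridge when landmarking. I'll include Fgf8 and Prrx1 as a ridge and mesenchyme pair. However deeply those two intersect, I'll call similar intersections unresolved.

I can't promise how much this will help, as the evidence is slim. The new maps still won't reliably separate the layers, so Sp8 with Msx1 needs double labelling.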